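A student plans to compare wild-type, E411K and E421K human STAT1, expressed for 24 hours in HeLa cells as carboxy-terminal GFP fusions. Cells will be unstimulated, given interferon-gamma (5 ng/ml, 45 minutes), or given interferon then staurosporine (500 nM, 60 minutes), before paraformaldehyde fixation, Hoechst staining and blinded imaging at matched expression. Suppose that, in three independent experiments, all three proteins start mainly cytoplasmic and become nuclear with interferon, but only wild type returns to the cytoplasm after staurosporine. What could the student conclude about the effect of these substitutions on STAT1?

Follow a STAT1 molecule through the experiment. Within minutes of interferon arriving, it is phosphorylated on Tyr701 and enters the nucleus as a dimer. There it binds DNA, lets go, is dephosphorylated and leaves, only to be phosphorylated again. The bright nucleus at 45 minutes therefore reflects a running cycle. Staurosporine blocks the JAKs and cuts off resupply, so the next hour reveals how readily the nuclear pool drains.

The cell is meanwhile experiencing broad kinase inhibition, and I did wonder whether early apoptosis could disturb transport. HeLa cells may retract within an hour at 500 nM, but substantial caspase damage to nuclear pores generally takes several hours. To explain your result, it would also have to affect the mutant cultures selectively, whereas wild type shows that export still works under the same treatment. Hoechst will reveal any condensed nuclei.

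The molecule also carries GFP, which can slow shuttling, and meets endogenous STAT1, with which it can dimerise. However, the identically tagged wild type clears within the hour at matched expression, and normal partners would more likely soften a mutant defect than create one. Neither plausibly explains the difference.

The student can conclude that each substitution prolongs interferon-induced nuclear accumulation after kinase activity is blocked, while leaving resting distribution and stimulated import grossly intact. Both glutamates are thus needed for the timely return of activated STAT1 to the cytoplasm. Since these are charge reversals in the DNA-binding domain, slower release from DNA, which shields STAT1 from dephosphorylation, is the likeliest explanation. The images alone do not separate that from a direct defect in dephosphorylation or export, nor do they show increased transcription. A phospho-Tyr701 time course during the chase and a DNA dissociation assay would address the mechanism.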